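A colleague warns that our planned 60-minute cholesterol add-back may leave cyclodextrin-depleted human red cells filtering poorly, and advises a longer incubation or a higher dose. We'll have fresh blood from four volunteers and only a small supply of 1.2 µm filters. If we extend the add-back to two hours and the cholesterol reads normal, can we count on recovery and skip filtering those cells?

No. Changing the time or dose is the first thing to try, but it isn't known to restore filtration. Add-back is known to be able to restore cholesterol content, even while cholesterol-enriched rim domains remain absent and filterability remains poor.

Use fewer volunteers if necessary, so you can both filter and assay untreated, depleted and repleted cells, plus a cyclodextrin–cholesterol control whose content stays constant. Provided that control filters normally, keep the two-hour regimen if both measures return to untreated levels. If only content returns, report that and try another dose or duration.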